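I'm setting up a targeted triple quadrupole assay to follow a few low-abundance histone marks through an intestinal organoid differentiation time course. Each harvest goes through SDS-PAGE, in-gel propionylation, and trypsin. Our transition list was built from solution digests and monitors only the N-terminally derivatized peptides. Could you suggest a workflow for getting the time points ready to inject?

The usual choice would be to carry over 1% phenyl isocyanate (PIC) for 60 minutes, but that derivatizes gel-extracted peptides incompletely. Your transitions would miss the unreacted portion, so poor labeling would simply look like low abundance.

Change the chemistry first, increasing the reagent rather than trusting a longer reaction alone. Elute the gel pieces with 50% and then pure acetonitrile, skipping formic acid. Concentrate and reconstitute to 10 µl in 100 mM triethylammonium bicarbonate at pH 8.5. Make 5% (v/v) PIC in acetonitrile just before use, in the fume hood. Give every harvest 3 µl and react for 90 minutes at 37 °C. Follow with 8 µl of 1% trifluoroacetic acid, dilution, and desalting.

Treat this as one laboratory's starting point. Before committing the series, process surplus organoids identically and add transitions for several abundant peptides lacking PIC, whose neutral masses are 119.0371 Da lower. Track labeled area divided by the combined area of both forms. Use that ratio only to compare preparations, since the two forms ionize differently.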